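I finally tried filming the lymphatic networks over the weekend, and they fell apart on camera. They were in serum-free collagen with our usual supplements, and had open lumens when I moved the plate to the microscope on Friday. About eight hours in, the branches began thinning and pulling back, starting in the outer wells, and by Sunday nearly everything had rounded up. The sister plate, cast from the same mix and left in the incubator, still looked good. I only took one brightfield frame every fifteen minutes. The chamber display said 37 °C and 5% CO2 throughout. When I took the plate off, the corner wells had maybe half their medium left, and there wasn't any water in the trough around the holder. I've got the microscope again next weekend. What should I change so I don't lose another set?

Evaporation almost certainly did it. Losing half the medium roughly doubles its osmolality, and the dry trough, early damage at the edges and healthy sister plate all fit. One brightfield frame every fifteen minutes should be harmless, provided the lamp is off in between.

Fill the trough and any humidifier bottle with warm sterile water, and check that the gas passes through the humidifier at the recommended rate, since excess flow dries the chamber. Put cultures in the central wells, fill the remaining wells with PBS, and use generous medium, about 200 µL in a standard 96-well. Keep the lid on, close any chamber gaps, and equilibrate for an hour or two. Arrange a trough refill on Saturday.

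Beforehand, run a dummy plate of medium overnight if you can, weighing it before and after. Aim for under about 2% liquid loss per day, and inspect the corners. If it loses more, use a clear gas-permeable seal designed to retain moisture, or embryo-grade mineral oil. Test oil on a spare culture first, because it can absorb lipophilic supplements.

Keep an incubator sister plate again, and check the movie at eight to twelve hours. If branches retract despite stable volumes, measure the temperature in a dummy well and verify CO2 delivery, since the display may not reflect conditions at the cells.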